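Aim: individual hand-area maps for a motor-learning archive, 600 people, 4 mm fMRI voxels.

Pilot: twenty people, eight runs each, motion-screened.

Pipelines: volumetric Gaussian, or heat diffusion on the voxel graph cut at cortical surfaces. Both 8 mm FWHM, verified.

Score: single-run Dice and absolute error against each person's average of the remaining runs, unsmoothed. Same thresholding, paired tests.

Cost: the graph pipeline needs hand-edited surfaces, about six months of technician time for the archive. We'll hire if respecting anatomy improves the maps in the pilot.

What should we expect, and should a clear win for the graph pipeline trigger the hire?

The reference is built from the other seven runs, so it shares no run-specific noise with the map being scored. Motion screening, thresholding and participants are common to both pipelines, and I see little room for bias there. The verified 8 mm width also rules out a simple mismatch in kernel settings.

But equal width does not guarantee equal averaging in the cortex. A Gaussian draws on neighbours in every direction, whereas diffusion on a cut graph draws only on those still connected. With 4 mm voxels and a cortical ribbon about 2 to 4 mm thick, the cuts could leave hand-area voxels with few neighbours. The graph output can then stay much closer to the raw data, even with the same nominal spread along the surviving paths.

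Would the scores feel that? I think they would, because the reference is unsmoothed. Hand activation is usually strong, so a single run may have little noise to lose, while an 8 mm blur lowers peaks and shifts thresholded borders. Absolute error penalises the first and Dice the second. I therefore expect the graph pipeline to win, but it could do so either by preventing leakage across the central sulcus or simply by altering the data less. Paired tests cannot separate those explanations, and only the first could justify editing surfaces. At this resolution some voxels already straddle both sulcal banks, which no cut can undo.

What I am missing is whether less smoothing buys the same improvement for free. The pilot data can answer that without new scans or editing. I would score unsmoothed runs and a few narrower Gaussians against the same references, choosing the best width on some participants and evaluating it on the rest. If the graph pipeline still wins by a margin that matters for individual maps, I would hire. If a cheap option matches or beats it, I would use that for the archive.

A clear win over the 8 mm Gaussian alone should not trigger the hire, so I would hold the position until that comparison is in.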